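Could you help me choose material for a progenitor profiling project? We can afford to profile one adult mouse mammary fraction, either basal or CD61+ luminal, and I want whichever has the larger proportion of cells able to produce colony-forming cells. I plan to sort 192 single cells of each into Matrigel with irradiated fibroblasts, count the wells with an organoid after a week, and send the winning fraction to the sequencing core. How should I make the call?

Most people would pick the fraction with more organoids. That will favour basal cells, because inspection misses about half the luminal wells containing colony-forming cells (CFCs) and few basal ones. The two fractions actually yield CFCs at similar frequencies, and a blinded scorer would make the same error.

Run a pilot before booking the sequencing. Record what you see in wells from both fractions on day 7. Then dissociate each well separately, including every apparently empty one, and replate it in adherent colony culture with irradiated fibroblasts. Count colonies 6–7 days later and match the two scores for each well.

If the overlooked wells change the comparison, as you should expect, replate the main experiment too. Divide colony-yielding wells by all wells assayed, noting those with just one colony, which could come from an undivided founder.

Tabulate CFCs per positive clone separately. A typical basal clone holds about seven times as many, but you asked about the proportion of productive cells. Choose on the replating frequencies, and if they are similar, let your biological interest decide.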